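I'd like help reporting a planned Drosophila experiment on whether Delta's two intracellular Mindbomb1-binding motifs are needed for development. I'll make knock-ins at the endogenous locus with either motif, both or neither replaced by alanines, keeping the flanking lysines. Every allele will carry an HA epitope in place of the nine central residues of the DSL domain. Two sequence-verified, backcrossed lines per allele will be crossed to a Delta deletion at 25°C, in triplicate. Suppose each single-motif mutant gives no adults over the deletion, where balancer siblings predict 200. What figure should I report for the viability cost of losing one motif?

Suppose you reported complete lethality from losing one motif and it proved wrong. Sequencing would have confirmed the intended edits, independent lines would have agreed, and balancer siblings would have shown that the crosses worked. None of those checks can expose a harmful feature deliberately built into every allele, and here that feature is the tag.

A tag on the intracellular tail might modestly alter trafficking or signalling, but yours is in the extracellular DSL domain, which Delta needs to bind Notch. This is a small, conserved, disulphide-bonded domain. Replacing nine central residues with HA is very likely to remove binding contacts, disrupt the fold or both. To change your interpretation, it would have to reduce activity below what a single copy needs to support development. That is the expected result for such a substitution, particularly in a gene as dosage-sensitive as Delta. The protein might still stain for HA, so detecting it would offer little reassurance.

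I would therefore expect your tagged allele with both motifs intact to give no adults over the deletion either. The single-motif mutants would then die whether or not their motifs mattered. The balancer siblings carry functional Delta, so their prediction of 200 measures the cost of the whole engineered allele, including the tag.

You should report no figure for the cost of losing one motif. You could report zero adults against 200 expected for each tagged allele, but you could not attribute that 100% loss to the motif. Rebuild the series with an intact DSL domain, either untagged or tagged at a tolerated site, and first confirm that the motif-intact knock-in survives over the deletion about as well as unmodified Delta. Then calculate the cost as one minus the ratio of mutant to control survival, each normalised to its balancer siblings.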